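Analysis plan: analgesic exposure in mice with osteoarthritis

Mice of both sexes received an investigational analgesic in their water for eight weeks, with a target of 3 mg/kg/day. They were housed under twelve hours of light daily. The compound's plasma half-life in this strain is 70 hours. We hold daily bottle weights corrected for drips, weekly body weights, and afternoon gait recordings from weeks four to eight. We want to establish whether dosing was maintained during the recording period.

Delivered dose is normally calculated from bottle weights, which reveal nothing about when animals drank. That matters for a rapidly cleared drug such as meloxicam, whose 2.3-hour half-life lets levels collapse by day in night-drinking mice. Here the half-life is 70 hours. Even twelve hours without drinking leaves 0.5^(12 ÷ 70), or about 89%, so daily totals are an adequate guide.

We will therefore calculate mg/kg/day as concentration (mg/mL) × intake (mL/day) ÷ weight (kg), compare it with the target, and analyze the afternoon recordings as scheduled.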